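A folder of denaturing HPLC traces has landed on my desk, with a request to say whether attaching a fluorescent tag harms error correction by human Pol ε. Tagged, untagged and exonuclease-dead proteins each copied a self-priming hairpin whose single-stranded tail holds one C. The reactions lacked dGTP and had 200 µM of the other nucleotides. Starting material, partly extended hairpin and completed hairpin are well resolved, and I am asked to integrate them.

These peaks arise when polymerase reaches a base whose partner is missing and either stalls or inserts a wrong nucleotide and continues. Editing normally favours stalling. At C, however, wild-type human Pol ε tends to insert A and finish about as often as exonuclease-dead enzyme. Matching traces therefore could not clear the tag.

I will request hairpins with one A, G or T in the tail, each incubated without the corresponding partner. I want the other dNTPs kept at 200 µM, equal polymerase activities as judged with all four present, and a several-hundredfold hairpin excess to limit re-engagement. Aliquots should come at one-minute intervals over four minutes at 37 °C.

After correcting areas for detector response, I will calculate 100 × completed / (completed + stalled). I can average over time if that figure is unchanging, products accumulate and much starting material survives.

This pattern has not held uniformly across labs, so I must see the untagged and dead controls separate on our hairpins. Only then will I place the tagged protein relative to them.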